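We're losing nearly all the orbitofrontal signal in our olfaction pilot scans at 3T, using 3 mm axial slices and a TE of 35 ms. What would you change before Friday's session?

Shorten the TE, thin the slices and tilt them. This is almost certainly susceptibility dropout from the sinuses, which your current settings make worse.

- Bring TE down to about 22 to 25 ms, which recovers signal at a modest cost in BOLD sensitivity elsewhere. Use in-plane acceleration of 2 if needed.
- Use 2 mm slices to reduce dephasing, with multiband 2 or 3, or less coverage at the vertex, to preserve your TR.
- Tilt about 30 degrees from the AC-PC line, with the front edge raised.
- Repeat the shim after positioning, keeping the sinuses out of the shim volume as far as possible.

Before Friday, try to get half an hour with a volunteer. Run two minutes each of the old protocol, the shorter TE with thinner slices, and that version tilted, testing both phase-encoding polarities because they favour different areas. Compare mean images and temporal SNR in orbitofrontal cortex, piriform cortex and amygdala. If you can't test, go with 25 ms, 2 mm and the tilt.

Collect a field map too, though it only corrects distortion and won't restore lost signal. Some medial loss will probably remain. If it covers your target, ask your physicist about z-shimming or multi-echo EPI with a first echo near 12 ms.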